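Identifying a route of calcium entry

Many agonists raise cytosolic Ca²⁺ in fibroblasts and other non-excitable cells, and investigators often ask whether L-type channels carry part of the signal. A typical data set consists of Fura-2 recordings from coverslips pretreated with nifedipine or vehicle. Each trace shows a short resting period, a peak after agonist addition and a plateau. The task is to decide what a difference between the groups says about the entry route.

Such traces are usually collected after the blocker has been on the cells for several minutes, so the resting period is already a drug-treated measurement. This matters because nifedipine alone, even at 1 µM, can raise Ca²⁺ in lung fibroblasts and some other non-excitable cells. Unless the two signals add, a sustained rise reduces the calculated agonist response by its own height. A transient may deplete stores, while a continuing climb may conceal real block. The evidence in fibroblasts is sparse and the mechanism unsettled, so each preparation should be examined as follows.

1. Establish whether functional channels exist. Replace NaCl with equimolar KCl to give about 50 mM, since milder depolarisation may be insufficient. Then apply the agonist. If cells respond to agonist but not potassium, an L-type contribution is unlikely and nifedipine has little to offer.

2. Record the entire wash-in on fresh coverslips. Collect two minutes without drug and five to ten minutes in 1 µM nifedipine, and treat vehicle controls identically. Because ultraviolet light degrades nifedipine, shield the reservoir and take brief ratio pairs every 5–10 seconds.

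3. Calculate ΔR = R − R₀ for each cell, where R is the background-corrected 340/380 ratio and R₀ is its pre-drug mean. A true rise exceeds vehicle changes and noise, with fluorescence increasing at 340 nm excitation and decreasing at 380 nm.

4. If Ca²⁺ rises, abandon nifedipine as the test. Subtracting its trace cannot reverse changes in stores or signalling. Use depolarisation and a structurally unrelated blocker, itself checked alone.

5. If Ca²⁺ stays level, add agonist in the continued presence of drug. Compare peak and plateau with same-day vehicle, treating coverslips as replicates.

An L-type contribution is supported when depolarisation evokes entry and a blocker with no signal of its own reduces both that entry and the agonist response. Otherwise, store-operated and TRP channels should be investigated by Ca²⁺ removal and add-back.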